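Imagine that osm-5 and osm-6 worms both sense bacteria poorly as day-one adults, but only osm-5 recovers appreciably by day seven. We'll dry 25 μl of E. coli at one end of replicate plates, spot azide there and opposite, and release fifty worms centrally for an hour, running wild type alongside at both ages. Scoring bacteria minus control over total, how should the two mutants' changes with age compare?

The index reflects both choosing a direction and reaching the azide, so slower crawling in older adults could affect it independently of sensing. Wild type reveals the general effect of age, although it cannot guarantee that each mutant slows equally.

The distances suggest a comfortable margin. At a rough speed of 0.05 to 0.1 mm per second, an older worm covers 18 to 36 cm of track in an hour, against a target only a few centimetres away. Paths wander and some old animals will fail to arrive, which shrinks the index because they remain in the total. Hiding an appreciable recovery, however, would require much of the osm-5 population to be barely mobile. Both mutations affect the same transport machinery in sensory cilia, so there is little reason to expect such a large, selective motor defect.

Azide trapping might also seem able to mimic attraction, but it is present at both ends. Worms that cannot sense the bacteria should be caught about equally at each, and subtraction cancels those arrivals on average at any speed. Paralysis also limits any contribution from differences in staying on food. Movement can therefore scale an existing preference but is unlikely to create one.

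The osm-5 index should rise clearly from a low value on day one to a higher value on day seven, while the osm-6 index should stay low and change little. Ageing may trim the gain somewhat, but the larger increase in osm-5 should remain and would reflect its sensory recovery.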